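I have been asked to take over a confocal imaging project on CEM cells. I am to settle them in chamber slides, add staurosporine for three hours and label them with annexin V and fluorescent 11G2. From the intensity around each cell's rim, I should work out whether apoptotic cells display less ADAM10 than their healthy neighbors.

Normally I would equate rim brightness with abundance, but here darkness could mean either concealed or absent protein. These cells lose almost all 11G2 staining during apoptosis, even while ADAM10-dependent CD43 shedding grows. I will therefore label a parallel chamber with a knockout-validated antibody to an extracellular epitope outside the disintegrin domain, applying both antibodies before fixation. For each, I will divide apoptotic by healthy rim intensity after background subtraction. If only 11G2 dims, I will try imaging with the alternative. If both dim, I will test for loss by surface-biotinylating sorted cells.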